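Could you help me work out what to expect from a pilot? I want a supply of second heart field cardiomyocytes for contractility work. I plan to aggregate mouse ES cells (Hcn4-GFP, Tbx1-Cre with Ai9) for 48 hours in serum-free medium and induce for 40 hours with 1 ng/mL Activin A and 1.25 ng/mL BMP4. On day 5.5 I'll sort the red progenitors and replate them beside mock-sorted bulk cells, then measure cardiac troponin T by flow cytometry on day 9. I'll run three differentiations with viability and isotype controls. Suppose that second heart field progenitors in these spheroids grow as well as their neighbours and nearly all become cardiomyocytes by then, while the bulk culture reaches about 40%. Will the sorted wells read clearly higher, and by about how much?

Yes, the sorted wells should read clearly higher. As a rough estimate, expect 80–90% troponin T positive cells against 40% in bulk, a gain of 40–50 percentage points, or a little over twofold.

If the progenitors grow as well as their neighbours and nearly all differentiate, the day 9 percentage will largely reflect the purity of the sort. A few contaminating cells, some other Tbx1 descendants and imperfect staining will keep it below 100%. Mock sorting gives the bulk cells the same dissociation and replating stress, so handling should not create the difference.

Tbx1 also marks head muscle progenitors in the embryo, which raises the question of how many red cells could be skeletal precursors. They would have to make up more than half of the sorted population to erase your advantage. That is unlikely here, because your Activin A and BMP4 induction favours cardiac mesoderm, and skeletal myogenesis from ES cells is generally inefficient without its own cues. Even if a tenth of the red cells were such precursors and 95% of the rest became cardiomyocytes, you would read about 85%.

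Three differentiations should be enough to see a gap this large. Compare sorted and bulk wells within each differentiation, gating on live single cells, since the absolute percentages will move from run to run. The red fraction should give you a well-enriched supply for your contractility work.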